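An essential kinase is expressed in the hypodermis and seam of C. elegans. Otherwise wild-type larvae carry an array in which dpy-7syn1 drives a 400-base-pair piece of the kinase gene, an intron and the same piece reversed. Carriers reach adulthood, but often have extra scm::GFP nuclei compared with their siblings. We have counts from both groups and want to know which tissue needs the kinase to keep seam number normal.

A hasty reading would declare the kinase lost from both tissues and discard useful evidence for a hypodermal role.

Consider what seam knockdown requires. The hairpin must either be transcribed there or arrive in an effective amount. Native dpy-7 could permit the first route, being weakly active in dividing seam cells, but dpy-7syn1 removes that activity. The second route is possible, yet contact and intact systemic RNAi do not ensure it. This design can silence the hypodermis strongly with no apparent seam loss, so local knockdown is the starting expectation.

A kinase hairpin does not target GFP, so your bright nuclei cannot test this. Build a matching GFP hairpin and, at a fixed exposure for each tissue's reporter, compare:

Remaining fraction = background-subtracted carrier signal / background-subtracted non-carrier signal.

A low hypodermal value with a seam value near one supports the kinase acting from the hypodermis. If both fall, repeat in sid-1 animals, where restored seam signal means transport and continued loss suggests leakage. Run this control before concluding, because existing support is qualitative and findings vary between laboratories.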